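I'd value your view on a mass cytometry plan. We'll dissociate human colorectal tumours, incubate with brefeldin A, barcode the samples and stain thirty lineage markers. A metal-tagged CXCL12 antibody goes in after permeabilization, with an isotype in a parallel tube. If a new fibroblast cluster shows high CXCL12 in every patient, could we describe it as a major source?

Your instrument vaporizes each cell whole, so location is lost, and whatever arrives attached gets entered as a constituent. Chemists encounter this with the brain pigment neuromelanin, whose first extract contains loosely associated compounds that look like part of it. Some of those peaks disappear on further extraction.

Your cluster could similarly be wearing CXCL12 made elsewhere, in every patient, and you would overrate it as a source. I can't say that it will be, but CD34-low fibroblasts in mouse melanoma stain strongly with mostly surface protein.

The claim would therefore be premature. Staining after permeabilization adds bound chemokine to internal chemokine; brefeldin A won't clear the former, and your isotype won't flag it. Divide each sample, giving the same antibody concentration to cold, intact cells in one tube and permeabilized cells in the other, each with a background control. Estimate the internal share by subtraction, cluster by cluster, allowing that fixation alters staining. Then check single-cell transcripts, including tumour and endothelial cells, and claim a major source only if both measurements point to your cluster.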